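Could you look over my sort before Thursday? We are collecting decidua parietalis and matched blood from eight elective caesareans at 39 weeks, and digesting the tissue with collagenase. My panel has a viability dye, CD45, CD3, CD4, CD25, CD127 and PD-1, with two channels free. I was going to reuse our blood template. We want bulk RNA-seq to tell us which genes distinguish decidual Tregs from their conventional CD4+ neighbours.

Put CD26 in one free channel. Your template would discard the decidual Tregs that express CD127, possibly skewing the profile, whereas CD26 is low on Tregs and present on most conventional cells.

1. From live decidual CD4+ T cells, collect CD25-high CD26-low events as Tregs, whatever their CD127.
2. Leave a gap, then collect CD25-low/intermediate events as conventional cells. Keep the PD-1-high ones, which are probably effectors. Without them, shared activation genes could look Treg-specific.
3. For blood, stay with CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells.
4. Before settling the boundaries, surface-stain spare digest from several donors, fix it, and stain for FOXP3 and Helios. For each candidate Treg gate, divide the double-positive cells inside by all cells inside to get purity, and by all double-positive CD4+ cells to get recovery. Choose using both.
5. Repeat that stain on both sorted fractions. Allow for roughly a fifth of the Treg tube not being double-positive when you interpret transcripts.

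The evidence is limited and other groups' experience is mixed, so confirm that CD26 outperforms CD127 in your digests.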